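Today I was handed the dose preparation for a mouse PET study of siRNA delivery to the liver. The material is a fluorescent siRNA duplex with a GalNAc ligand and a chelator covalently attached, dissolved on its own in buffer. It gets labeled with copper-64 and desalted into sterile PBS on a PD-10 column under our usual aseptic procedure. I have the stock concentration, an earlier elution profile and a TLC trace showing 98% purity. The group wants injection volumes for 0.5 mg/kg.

My first question is whether the column could change what I am injecting. It can when siRNA is held in nanoparticles by attraction to a polycation. Desalting those into PBS can create micron-sized aggregates, which pass a TLC check and may lodge in the lungs. For such particles, I would put the pool through 0.22 µm PVDF, accept losing about a fifth, and dose from the filtrate.

This material, though, is a soluble conjugate with no polycation and no particle. There is no charge-assembled colloid for the salt or resin to destabilize, and a duplex is quite comfortable in PBS. I have no reason to add an aggregate removal step or a sizing rehearsal. I will dose from the desalted pool, with our normal sterility precautions.

1. I will wash the column with about 25 mL of sterile PBS, load the labeling mixture, and take fractions of about 0.2 mL.
2. I will read each for activity and fluorescence, then combine the strongest early fractions where the two agree, leaving the later small-molecule fractions behind.
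3. I will repeat the TLC on this batch, since the old trace tells me nothing about today's free copper.
4. I will measure the pool's activity per milliliter and its siRNA concentration against standards of the same conjugate. The column dilutes the sample, so the stock value no longer applies.
5. I will weigh each mouse and take volume as dose × body mass ÷ pool concentration. If the pool is 0.1 mg/mL, a 24 g mouse needs 0.5 × 0.024 ÷ 0.1 = 0.12 mL.
6. I will check that this fits our volume limit and leaves enough activity at scan time, then count each syringe before and after injection.

The usual preparation can go ahead.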